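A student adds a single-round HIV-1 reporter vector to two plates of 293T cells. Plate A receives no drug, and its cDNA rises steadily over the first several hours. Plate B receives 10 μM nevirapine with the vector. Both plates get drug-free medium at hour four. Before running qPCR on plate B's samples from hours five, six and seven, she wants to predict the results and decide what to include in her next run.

**What should she predict?**

Plate B should stay flat or rise more slowly than A initially did, especially for late cDNA. Inhibition can persist after removal.

**Would allowing for particle decay be enough?**

Probably not. Assuming that survivors restart immediately can still overestimate recovery, for reasons that remain unclear.

**How can she check, given the sparse evidence?**

She should add a continuously treated plate and sample at removal, hourly and much later, normalizing to one untreated reference. Prompt recovery means B quickly separates from that plate and approaches A's initial slope.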